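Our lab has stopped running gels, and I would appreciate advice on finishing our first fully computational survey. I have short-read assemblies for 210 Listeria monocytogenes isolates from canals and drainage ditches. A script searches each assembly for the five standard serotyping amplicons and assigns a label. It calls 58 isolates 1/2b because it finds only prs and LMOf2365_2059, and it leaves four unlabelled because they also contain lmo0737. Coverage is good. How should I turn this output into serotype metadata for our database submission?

Hold back the 58 labels until you have established which strains those genomes are related to. Your script reads the same markers as a gel and makes the same mistakes, however good the coverage.

The prs plus LMOf2365_2059 combination usually means 1/2b, 3b or 7. However, 4b strains of sequence type (ST) 782 produce it because they lack LMOf2365_1900. So do 1/2a strains that have lost lmo0737 and gained LMOf2365_2059, including members of ST1055, ST1492 and ST1494. Both groups occur in surface water and retain their original antigens.

1. Rename the script's output "PCR profile," and add fields for final serotype and supporting method.
2. Run core-genome multilocus sequence typing on the 58 and the four unlabelled genomes, together with references of known serotype. Assign serotypes from the clustering. If the package prints a PCR serogroup, disregard it, since it repeats the marker search.
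3. Check both lineage and clone. True 1/2b falls in lineage I and 1/2a in lineage II. ST782, part of clonal complex 2, is also lineage I, so lineage alone would leave these 4b isolates hidden.
4. Verify that the four unlabelled genomes came from pure cultures. Their dual profile can be real and points toward 1/2a. If LMOf2365_1900 were also present, it would indicate the 4b variant IVb-v1.
5. Where markers and clustering disagree, prefer the clustering. Inspect the marker site and its flanking genes to distinguish true loss from an assembly gap. Examine each genome, because marker content can vary within an ST.
6. Send isolates without a convincing reference cluster for full O and H serology. Submit any unresolved members of the 58 as "PCR profile IIb, serotype unconfirmed."

No general error rate is available. Calculate yours by dividing the number of 1/2b-profile isolates reassigned by the number of them independently checked.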